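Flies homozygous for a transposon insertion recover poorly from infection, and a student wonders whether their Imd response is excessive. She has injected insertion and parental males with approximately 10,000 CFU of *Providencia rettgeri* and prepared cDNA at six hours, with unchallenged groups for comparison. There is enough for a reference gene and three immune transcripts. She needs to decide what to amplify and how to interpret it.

Start with what the instrument sees. Each cycle roughly doubles the product, so normalized abundance is proportional to 2^(−ΔCt), where ΔCt is target minus reference. Dividing infected mutant by infected parent gives R = 2^(−ΔΔCt).

For R to exceed one, the target must respond to additional signaling. Diptericins can fail that requirement completely here. A ceiling is plausible but unproven.

The target must also use the kind of transcription that the missing protein represses. With this bacterium, *Defensin* draws on Imd and Toll. It reveals loss of Pirk, which acts near the receptor, yet misses loss of Pickle, which represses transcription driven by Relish alone.

*Attacin D* meets both requirements, so it should decide the question. Add *Defensin* to suggest general or selective restraint, and use *DptA* only to confirm induction.

These premises depend on the stimulus. For another challenge, require induction that is lost without *Relish* and retained without *spätzle*. Reports also conflict between laboratories, so she should check that R exceeds one in a *pirk* mutant.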